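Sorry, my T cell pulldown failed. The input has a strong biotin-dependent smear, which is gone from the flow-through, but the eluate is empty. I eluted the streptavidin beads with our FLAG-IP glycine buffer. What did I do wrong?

Your protein is almost certainly still on the beads. Acidic glycine releases FLAG from its antibody, but barely disturbs biotin bound to streptavidin. The smear disappearing from the flow-through says that labeling and capture both worked.

If you kept the beads, rinse them in PBS or Tris to neutralize the acid. Add 30 to 50 µL of 2× Laemmli buffer containing 2 mM biotin and 20 mM DTT, heat at 95°C for 10 minutes, and collect the supernatant while hot. Heat and SDS disrupt streptavidin, and the free biotin prevents rebinding. Repeat once, then run both eluates beside the input and flow-through.

Probe with streptavidin-HRP, blocking in BSA because milk contains biotin. The smear should reappear. Expect endogenous carboxylases near 75 and 130 kDa too, and released streptavidin near 15 kDa on a protein stain. In the unlikely event that the lanes are still empty, check for bead loss during the washes.

If the beads are gone, repeat the same pulldown with this elution, using leftover lysate if you have it. For mass spectrometry, skip elution, wash into detergent-free buffer and digest on the beads, boiling about a tenth separately for a check blot.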